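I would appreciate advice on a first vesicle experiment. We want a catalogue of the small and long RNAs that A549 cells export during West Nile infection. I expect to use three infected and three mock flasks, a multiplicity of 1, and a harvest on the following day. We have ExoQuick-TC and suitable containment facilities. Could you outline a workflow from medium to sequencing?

The standard approach is to precipitate the medium and call everything in the pellet vesicle cargo, but that pellet also holds viral RNA. Heat inactivation does not fully fix this, since the medium loses detectable infectivity while retaining traces of the RNA.

Those traces are accessible to RNase during heating. Combining the two makes viral RNA undetectable by endpoint RT-PCR in A549 preparations like yours, although this may not extend to every West Nile strain. Work as follows.

1. Centrifuge all six harvests for 1 hour at 5,000 × g and 4°C, and keep the supernatants.
2. Bring each, including the mocks, to 1 U/mL RNase A.
3. Heat for 30 minutes at 56°C with the enzyme present.
4. Centrifuge for 15 minutes at 3,000 × g and 4°C.
5. Precipitate the supernatants with your ExoQuick-TC.
6. Verify inactivation by plaque assay before moving to lower containment.
7. Extract the pellets and run RT-PCR for viral RNA.

Expect vesicles of roughly 100 nm that look intact, carry exosome markers, and yield miRNA and mRNA you can sequence. Describe your catalogue as the RNA recovered after treatment, because how much of the starting cargo disappears is an open question. The mocks cannot answer it, as they undergo the same treatment.

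Unless clearance is already established for your strain and titre, begin with one extra infected flask. Split its medium, give both portions RNase, and heat one while the other sits at 37°C and remains infectious. Finish them identically, add a normalising spike-in at lysis, and run RT-qPCR for the virus and two or three host vesicle RNAs.

Should heating leave viral RNA or cause large or selective host losses, try separating by gradient or antibody. When only the unheated portion shows viral RNA and host recovery is comparable, process your six flasks and make libraries from the negative pellets.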